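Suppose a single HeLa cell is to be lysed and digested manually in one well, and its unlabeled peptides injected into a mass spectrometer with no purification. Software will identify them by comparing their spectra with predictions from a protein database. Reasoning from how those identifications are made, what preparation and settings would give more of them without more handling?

A search identifies a peptide only when its mass and fragments match a form that the software expects. Disulfide-bonded peptides don't match the standard forms, so unreduced manual digests of single HeLa cells leave cysteine peptides undetected.

It follows that the bonds must be broken. Dithiothreitol (DTT), at 250 µM in the digestion mix, does so with no separate addition.

The freed thiols then need to last only until injection, which they do without alkylation when the finished digest is acidified, kept cold and injected directly. Slower reoxidation in acid is the probable reason. Use 1 µL of 1.5% formic acid on about 4 µL.

Because nothing has been attached to cysteine, the expected form must be unmodified, so fixed carbamidomethylation has to be off. Together, these choices expose the cysteine peptides and yield on the order of a fifth more total precursors.

Labs differ in what they find, so verify the gain by counting precursors and proteins from similar cells with and without DTT. The rule to adopt is to keep reduction and drop alkylation alone.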